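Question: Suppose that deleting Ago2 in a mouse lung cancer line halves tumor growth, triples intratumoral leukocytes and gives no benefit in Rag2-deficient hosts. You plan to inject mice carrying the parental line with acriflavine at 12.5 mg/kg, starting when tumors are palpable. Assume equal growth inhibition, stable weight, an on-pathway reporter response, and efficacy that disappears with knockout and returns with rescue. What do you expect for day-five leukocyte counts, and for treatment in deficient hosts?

Model answer: The two interventions differ in reach, since one alters a single cell type and the other exposes the entire body. Whenever an outcome depends on several populations, treating them all can produce the same net result for different reasons.

The additional populations here include leukocytes and their precursors. None of the listed controls measures them, so predicting a threefold increase would assume an immune mechanism that has not been shown.

The actual direction cannot be deduced from reach alone. For acriflavine under these conditions, expect roughly half as many leukocytes as with vehicle, and growth still halved without T and B cells. Toxicity to dividing leukocytes is a plausible but unconfirmed explanation.

Because laboratories do not all agree, this prediction needs testing. Count CD45+ cells per milligram on day five, before tumor sizes diverge greatly. For each intervention in normal and deficient hosts, divide mean tumor volume by its control mean, and test the intervention-by-host interaction on log volumes. If the ratio approaches 1 in deficient hosts for the knockout but stays low for acriflavine, reject the drug as its substitute.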